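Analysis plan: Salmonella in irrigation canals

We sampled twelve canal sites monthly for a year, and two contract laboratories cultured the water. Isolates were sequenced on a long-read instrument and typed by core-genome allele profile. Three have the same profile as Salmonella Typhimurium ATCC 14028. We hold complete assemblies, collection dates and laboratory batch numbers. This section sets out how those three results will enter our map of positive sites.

The three sites will be mapped as provisionally positive, with source unresolved. Removing them as control-strain carryover could erase real findings, because descendants of ATCC 14028 occur in rivers, livestock and produce. Their core genomes can be identical to laboratory stocks, so neither allele typing nor more accurate reads can assign origin by distance.

We will assess each isolate as follows.

1. Both laboratories will state which controls they actually used, and when. Simultaneous manual handling of this strain will make contamination more plausible, while its absence will make contamination unlikely.
2. After excluding contaminating DNA and sequencing controls, we will compare whole assemblies with the reference and close relatives. Engineered markers will indicate laboratory origin, and newly acquired natural plasmids or prophages will favour time outside. Finding neither, the usual outcome, will settle nothing.
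3. We will verify the sources, dates and places of related genomes with their submitters, and ask about livestock and laboratory waste upstream.
4. An independent laboratory that does not use the strain will culture fresh water samples.

A result will be removed only on independent evidence of contamination.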